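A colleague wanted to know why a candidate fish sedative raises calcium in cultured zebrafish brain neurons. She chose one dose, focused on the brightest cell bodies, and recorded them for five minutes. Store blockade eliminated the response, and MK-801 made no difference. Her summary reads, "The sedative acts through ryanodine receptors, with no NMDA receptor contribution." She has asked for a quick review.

That summary would dismiss a route that may be admitting a great deal of calcium. Selecting cell bodies favors store release and omits the dendrites, where NMDA receptors are concentrated. A second inhibitor read in the same place shares the same blind spot. For now, she can say only that the somatic rise requires stores.

She should repeat the work at several doses, with each blockade separately and combined, in a plane that includes processes. Somata, neurites, and the whole cellular field each need their own background-corrected change over baseline, along with a positive response to NMDA.

The deciding check is ⁴⁵Ca uptake, which captures entry anywhere on the cells. She should expose cultures to tracer and sedative for ten minutes, wash with ice-cold calcium-free buffer plus 2 mM EGTA, and count the lysates. Every treatment needs its sedative-free control subtracted, because blockers alter basal uptake. An increase that MK-801 suppresses would overturn her exclusion. Neurites are only the probable site, and her new images can test that in fish.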